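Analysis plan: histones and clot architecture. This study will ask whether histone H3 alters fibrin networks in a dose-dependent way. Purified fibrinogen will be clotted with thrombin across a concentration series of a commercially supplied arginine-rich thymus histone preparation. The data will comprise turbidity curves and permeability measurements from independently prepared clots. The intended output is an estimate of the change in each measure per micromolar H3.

All H3 estimates will come from a parallel series using recombinant or individually purified H3. An arginine-rich preparation cannot be assumed to provide them, since tryptic LC-MS/MS identifies the type VIII-S product as predominantly H4 and H2 variants, with H3 in the minority. Regression on its nominal H3 concentration would use exaggerated doses and might assign other histones' activity to H3.

Each lot, from any supplier, will undergo 15% SDS-PAGE alongside known masses of purified core histones. Quantitative immunoblotting will measure H3 where bands merge, and LC-MS/MS will confirm the species present.

Lots with substantial other histones will initially be tested at 50–100 mg/L total protein, although some readouts may not respond. Their H3 content in µM will be stated only after measurement, as mass fraction × total mg/L ÷ 15.3.

Neither turbidity nor fiber diameter will count as evidence of reagent identity. Any diameter claim will require electron microscopy, because higher turbidity can accompany thinner fibers.

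Unless lot testing establishes purity, the commercial series will be reported by mass as mixed core histones.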